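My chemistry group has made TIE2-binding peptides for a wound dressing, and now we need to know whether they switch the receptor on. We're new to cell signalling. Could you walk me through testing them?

Add the peptides to endothelial cells and measure TIE2 phosphorylation, the first step in switching it on. TIE2 generally needs clustering, so test each peptide both alone and in multivalent form. Monomers often bind without activating, and can even block it.

1. Get human umbilical vein endothelial cells (HUVECs), ideally with help from a lab that grows them. Use them by passage six, just confluent in six-well plates.

2. Prepare clustered peptides on four-arm PEG, or mix biotinylated peptide with streptavidin at 4:1. Start with tenfold steps from 1 nM to 10 µM, keeping DMSO at or below 0.1%.

3. Include vehicle, scrambled peptide and scaffold alone as negative controls. Your positive control is the natural activator, angiopoietin-1 (Ang1), at 300 ng/mL.

4. Quieten background signalling for four hours in basal medium with 0.5% serum, then add treatments for 15 minutes at 37 °C.

5. Rinse with cold PBS and lyse on ice with protease and phosphatase inhibitors, including orthovanadate, or the signal will disappear.

6. Measure phosphorylated and total TIE2. Sandwich ELISA kits are easiest for newcomers, while western blotting also lets you check phospho-AKT, a downstream signal. Repeat on three separate days.

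A convincing hit raises the ratio of phosphorylated to total TIE2 with dose while the negative controls stay flat. The response may fall at high doses, because excess ligand can disfavour clustering. Confirm that the AKT response disappears when you deplete TIE2 with siRNA.

If Ang1 fails, fix the assay before judging the peptides, starting with fresh Ang1 and younger cells. If only the peptides fail, try 5 to 60 minutes, higher valency or another linker. Also add them together with Ang1, since a reduced response suggests a blocker or partial activator.

Before calling a good binder inactive, check by microscopy. Weak angiopoietins can activate just a little TIE2 at cell-cell junctions, which a lysate dilutes toward baseline. Peptides may or may not behave alike. Treat confluent cells on coverslips for one hour with the same controls, fix, and stain for phospho-TIE2 (Tyr992) and total TIE2. You may need TIE2-overexpressing cells. A phospho to total ratio within junctions reproducibly above the negative controls indicates weak activation, provided TIE2 siRNA removes the staining.

Finally, test hits in the form the dressing will present, whether released or tethered, after sterilisation and an endotoxin check. Tethering can itself cluster peptides, so keep good binders that were inactive in solution for this stage.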